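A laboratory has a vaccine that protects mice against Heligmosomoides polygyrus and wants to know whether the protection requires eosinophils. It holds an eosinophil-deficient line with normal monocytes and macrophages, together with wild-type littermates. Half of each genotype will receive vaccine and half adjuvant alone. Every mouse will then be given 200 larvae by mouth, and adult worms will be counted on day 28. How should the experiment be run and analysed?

A late worm count requires every group to live until it is made. That is doubtful when monocytes or macrophages are impaired. Unvaccinated CCR2 knockouts, for example, can die with intestinal bleeding on days 7–9, as larvae leave the gut wall, so they need a pilot and a comparison that can withstand their loss. This line has normal monocytes and macrophages, and such deaths are not a reported feature of eosinophil deficiency. The ordinary four-group design is appropriate.

1. Randomise mice within each genotype to vaccine or adjuvant, balancing age and sex and using several cages per group.
2. Challenge all four groups from one batch of larvae. Follow the usual welfare checks and agreed humane endpoints, and account for every animal.
3. On day 28, count the adults in the lumen without knowing each mouse's group. Substantial burdens in adjuvant controls confirm that the challenge worked.
4. Search the gut wall and record live worms there separately. Vaccinated mice without eosinophils can retain some in the wall even when the lumen is clear.
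5. Confirm that eosinophils are reduced in the intestine itself, using histology or flow cytometry.
6. Calculate protection for each genotype as 1 − (vaccinated mean / adjuvant mean), using that genotype's own controls.
7. Fit a model suited to counts, such as a negative binomial regression, with genotype, vaccination and their interaction. Report the interaction with its confidence interval. If a group's counts are all zero, use a penalised or Bayesian fit, since the ordinary estimate becomes unstable.

The interaction answers the question because it measures whether vaccination has a different effect without eosinophils. Clearly weaker protection in the deficient line suggests that they contribute. Near-zero counts in both vaccinated groups, beside well-infected controls, indicate that they are dispensable for clearing the lumen.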